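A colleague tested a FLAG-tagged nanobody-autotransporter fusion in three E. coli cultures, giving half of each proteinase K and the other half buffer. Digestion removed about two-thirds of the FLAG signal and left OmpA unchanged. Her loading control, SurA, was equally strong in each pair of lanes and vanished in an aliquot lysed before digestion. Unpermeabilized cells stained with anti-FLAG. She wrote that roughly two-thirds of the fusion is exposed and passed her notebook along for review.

Her reading stands. Band loss overstates display when a fusion weakens the envelope enough for protease to reach internal protein, which OmpA can fail to reveal. That damage shows up as loss of a soluble periplasmic protein from the same cells.

Here, SurA was fully retained, and the lysed aliquot shows that the enzyme destroys it when given access. There is therefore no appreciable internal digestion to allow for. The ordinary calculation, one minus treated over mock, applies, and the staining agrees with it. She can report roughly two-thirds as written.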